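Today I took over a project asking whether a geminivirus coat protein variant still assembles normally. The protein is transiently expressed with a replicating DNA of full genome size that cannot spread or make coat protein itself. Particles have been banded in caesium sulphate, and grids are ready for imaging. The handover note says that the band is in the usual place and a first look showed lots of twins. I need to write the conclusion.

I must inspect the junction of every pair before calling it geminate. I am looking for a straight boundary right across the particle. If I see two round shells merely touching, that is a double, and a protein with no working geminate interface can make plenty of those on full-length DNA. They would band normally too, so the handover note supports only encapsidation.

My reference has to be wild type expressed and handled the same way, because that also produces doubles and singles. I will set my categories on it, then count blind, keeping uncertain particles apart. With G geminates, D doubles and I singles, I will report G/(G + D + I) and G/(G + D). Should G be zero among n particles, my approximate 95% upper bound is 3/n.

The counting scheme has not been validated, so murky junctions will need class averages or perhaps cryo-EM. If this is a begomovirus protein, I can also try half-length DNA, where only singles would suggest a defect provided wild type makes geminates. For now, my draft says "paired particles".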